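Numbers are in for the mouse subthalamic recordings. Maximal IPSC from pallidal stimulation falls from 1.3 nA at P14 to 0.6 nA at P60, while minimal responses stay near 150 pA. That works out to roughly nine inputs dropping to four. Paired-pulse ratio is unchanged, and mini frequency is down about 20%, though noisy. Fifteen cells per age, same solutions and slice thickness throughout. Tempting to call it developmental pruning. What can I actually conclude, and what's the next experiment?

You can conclude that the pallidal input you can recruit electrically in a slice roughly halves, with no evident change in unitary strength or release probability. Pruning fits, but so does losing more axons to slicing. The same thickness captures less of the pathway in a larger brain, and myelination changes which fibers your electrode recruits. Nine and four are therefore rough counts of accessible inputs, and probably underestimates.

The minis don't settle it. Severed axons still release spontaneously, so a 20% drop against a 54% fall in evoked current is compatible with truncation, and is too noisy to support either account.

Next I would count synapses anatomically at both ages, which avoids both problems. In about five or six perfused mice per age, count VGAT puncta apposed to gephyrin, ideally with pallidal axons labeled. Estimate totals per subthalamic neuron, since growth alone dilutes density. A fall approaching half would strongly support pruning, whereas stable counts would favor a recruitment artifact or functionally silent connections.

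For a physiological check, express channelrhodopsin in the pallidum and illuminate over the recorded cell, which recruits even severed axons. Match expression time, which means injecting neonates for P14, and confirm that responses saturate with light intensity. Meanwhile, check that series resistance was comparable and that your effect holds with mouse as the unit.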